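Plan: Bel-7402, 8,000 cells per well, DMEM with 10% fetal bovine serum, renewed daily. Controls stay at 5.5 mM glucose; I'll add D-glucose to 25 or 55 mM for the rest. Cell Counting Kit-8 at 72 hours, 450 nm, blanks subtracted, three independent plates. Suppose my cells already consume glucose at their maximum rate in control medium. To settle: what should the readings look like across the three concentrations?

The added glucose also raises osmolality, by roughly 20 mOsm/kg at 25 mM and 50 mOsm/kg at 55 mM. Against a medium of roughly 320 mOsm/kg, those are increases of about 6% and 15%. The first is negligible, and 25 mM is a routine culture concentration. The second is a mild stress to which tumour lines generally adapt, so it might trim growth slightly but is unlikely to cause a large fall.

The kit reports cellular reduction of WST-8, which depends on viable cell number and metabolic activity. If consumption is already maximal at 5.5 mM, extra glucose provides no extra usable fuel for either. Daily renewal limits depletion in the controls, and glucose itself does not appreciably reduce the dye under these conditions.

The blank-subtracted readings should therefore be about the same at all three concentrations, with 25 and 55 mM near 100% of control and perhaps a small dip at 55 mM. No dose-dependent rise is expected.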